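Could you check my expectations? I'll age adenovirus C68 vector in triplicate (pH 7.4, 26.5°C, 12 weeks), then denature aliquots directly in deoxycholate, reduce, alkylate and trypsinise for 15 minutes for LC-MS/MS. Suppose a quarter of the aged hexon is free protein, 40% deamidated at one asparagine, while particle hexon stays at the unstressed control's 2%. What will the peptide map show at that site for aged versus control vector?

Let's follow 100 hexon molecules from the aged vial. Twenty-five are free, and 40% of those gives us 10 deamidated copies. The other 75 are in particles and contribute 1.5. Because we denature the aliquot directly, no separation step discards either pool, and both yield the same peptide.

Could digestion favour one pool? Hexon is a sturdy trimer, so 15 minutes may leave some uncut. However, deoxycholate denaturation should dismantle the capsids, after which both pools face the same reduction, alkylation and trypsin. Shared losses, including those during detergent removal, largely cancel in the ratio. Even a twofold recovery bias either way would give roughly 7% to 17%, still well above control, and nothing here suggests a bias that large.

Could preparation create deamidation? A 15-minute digest leaves little time for that, and the control's 2% already includes it. At integration, we should sum the aspartate and isoaspartate products and keep them distinct from the unmodified peptide's isotope peaks.

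Finally, pooling erases where each peptide came from. That would matter if we claimed that the particles themselves had deamidated, but it doesn't alter the prediction for total hexon.

We should therefore see about 11.5% deamidation at that site in aged vector versus 2% in control, a rise of 9.5 percentage points, or nearly sixfold, in the +0.984 Da forms. We report that as the average over all hexon. Under your assumptions the whole increase comes from free protein, which we could demonstrate only by separating it from particles before digestion.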